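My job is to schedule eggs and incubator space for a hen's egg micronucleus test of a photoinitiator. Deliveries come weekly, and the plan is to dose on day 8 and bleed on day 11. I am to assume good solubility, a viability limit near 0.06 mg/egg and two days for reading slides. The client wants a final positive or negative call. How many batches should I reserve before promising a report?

The timetable depends on whether one run can deliver either answer. This one will have its dose range cut very short by deaths. In such an experiment a response still means something, but silence is ambiguous, since the effective dose may lie above the survivable one. A clear rise in micronuclei at 0.06 mg would finish my job. Flat counts could have me telling the client that a genotoxin is inactive, as day-8 results would for benzo[a]pyrene.

I am well below 1 mg/egg, so a negative will need repeating with a single day-9 dose. Waiting that day can raise tolerance between twofold and tenfold and bring missed compounds to light. This is an unexplained observation on few chemicals, so I must measure the new limit. Nor can I save time by dosing on days 8, 9 and 10, which isn't known to detect more.

I'll reserve the main batch and two cancellable ones. The first extra is for day-9 range-finding that extends above 0.6 mg/egg. The second is for at least three doses up to the resulting limit, plus solvent and positive controls, all bled on day 11. I'll allow up to 18 eggs at toxic doses to leave six viable per group, and set the reporting date after that third batch.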